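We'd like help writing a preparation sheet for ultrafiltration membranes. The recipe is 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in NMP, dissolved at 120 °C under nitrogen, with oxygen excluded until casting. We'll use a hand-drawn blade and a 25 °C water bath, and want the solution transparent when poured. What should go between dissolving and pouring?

Oxidation of the additive during heating might seem the main hazard, but you are keeping oxygen out. What needs deciding is the direction in which to move the temperature to make a crowded polymer blend uniform. Habit says upwards, yet certain blends split when heated, and some are already past their splitting point on the bench.

Yours is one of those, so a conventional clearing step at 40–60 °C would cost time and still leave you pouring two phases.

Put this on the sheet: with 20 wt.% polyphenylsulfone and 10–15 wt.% F127, no temperature from 20 °C to about 200 °C gives a stable single phase. Cold homogenizes the mixture, and its slowness to separate again provides the casting window.

After five hours of dissolution, degas closed at 60 °C for about 12 hours. That is the last heating allowed. Cool, stir any layers gently together, and refrigerate the sealed flask to about −16 °C. Overnight is a starting guess, to be lengthened if haze survives. Let it regain 20–25 °C by itself before opening, check that it is clear and lump-free, and pour promptly onto unwarmed glass.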